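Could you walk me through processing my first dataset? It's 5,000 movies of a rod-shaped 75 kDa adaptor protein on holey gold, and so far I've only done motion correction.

Your next step is CTF estimation. Assuming cryoSPARC, run Patch CTF, then discard micrographs with fits worse than about 5 Å, crystalline ice or lots of gold in view.

Start picking on around 500 micrographs, using elliptical blobs sized to your rod. An AlphaFold model helps estimate its dimensions. Extract in a box about 1.5 to 2 times its length, binned to roughly 2 Å per pixel.

Run 2D classification with 100 classes, 40 iterations and a batch size of 400, since small particles align slowly. Look for internal detail, and keep small round classes that could be end views. Train Topaz on the good particles, or use template picking, then pick and classify the full set.

Next, make three ab initio models, starting at about 12 Å and finishing at 6 Å, because the defaults are often too coarse at this size. Clean up with two or three rounds of heterogeneous refinement, retaining junk references as decoys. Re-extract the best particles near 1 Å per pixel and run non-uniform refinement without symmetry. Try CTF refinement and reference-based motion correction once you approach 4 Å.

Trust visible helices over the reported resolution. Rods often lie flat, which is fine if they roll around their long axis. If one face dominates and the map streaks, try a small set at 30 to 35° tilt before collecting more. If one end blurs, locally refine the rigid part. If a region predicted to be folded is missing altogether, an intact minority may be hidden among damaged particles. To check, return to the full stack, remove the dominant truncated classes and repeat 2D with more classes, keeping even sparse ones with clear full-length detail.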